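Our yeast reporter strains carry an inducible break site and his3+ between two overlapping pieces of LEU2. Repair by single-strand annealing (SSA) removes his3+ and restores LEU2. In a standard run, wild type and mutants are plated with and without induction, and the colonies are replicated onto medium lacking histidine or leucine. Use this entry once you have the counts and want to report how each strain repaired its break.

1. **Log His− Leu− colonies as unassigned.** Correct SSA products can fail on the replica, especially in resection or chromatin mutants. Calling them end joining can misclassify the whole class in every replicate.
2. **Sequence the junction in at least 10–20 per strain.** This step decides the pathway. Pick from the nonselective plate, with parental and Leu+ controls. Intact LEU2 without the intervening DNA means SSA. End joining requires its own junction, and failed PCRs remain unresolved.
3. **Recalculate to recover missed events.** SSA among survivors is (His− Leu+ + f × His− Leu−) / all colonies, where f is the SSA fraction of those tested. Correct for uninduced background and give a binomial interval for f.
4. **Follow repair by qPCR, which needs no marker expression.** Normalize the rebuilt junction to each strain's 24-hour value. Also assay the break site against an uncut locus, because slow cutting delays product too.
5. **Report survival, timing and junctions separately.** Poor or late SSA does not imply more end joining.

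Evidence for this error is limited, so measure f in each strain. Keep the plate counts if sequencing agrees with them.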